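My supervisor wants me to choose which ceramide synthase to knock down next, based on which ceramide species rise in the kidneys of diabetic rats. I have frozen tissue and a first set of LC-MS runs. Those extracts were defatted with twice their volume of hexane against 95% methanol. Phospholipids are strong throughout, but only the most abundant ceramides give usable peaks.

I cannot pick an enzyme while the cleanup may be hiding its products. At 5% water, ceramides of any chain length can lose over half the signal that anhydrous methanol would give, even as phospholipids stay put. With 2% water, I should lose only about a quarter and still shed most fat. I will re-extract with deuterated ceramide added first, partition between 2 mL of hexane and 1 mL of accurately prepared 98% methanol, and analyze the lower layer. Kidney may differ, so I will check both layers of a pool first.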